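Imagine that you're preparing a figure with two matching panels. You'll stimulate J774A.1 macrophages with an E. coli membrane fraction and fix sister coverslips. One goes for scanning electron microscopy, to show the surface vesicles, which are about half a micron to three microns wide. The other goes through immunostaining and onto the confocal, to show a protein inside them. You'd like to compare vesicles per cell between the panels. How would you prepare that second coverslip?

Most of you would reach for a permeabilization buffer and assume that anything fixed stays put. These vesicles don't. After paraformaldehyde, just 0.01% SDS with 0.004% Triton X-100 takes them off and leaves pits in the cell surface. Your panels could disagree because of what you did at the bench.

So here is the procedure. Fix in 4% paraformaldehyde in PBS for 45 minutes at 37 degrees, and rinse gently. From start to finish, keep the dish off the shaker and never aim a pipette at the cells.

Next comes the step to underline. Take 9.79 milliliters of PBS, and add 150 microliters of 0.1% SDS and 60 microliters of 0.1% Triton. You now have 0.0015% SDS and 0.0006% Triton, at which the vesicles stain and many stay attached. Leave it on for eight minutes at room temperature, then wash once, carefully, with PBS.

Block with 5% bovine serum and wash. Apply your primary antibody in PBS for an hour, wash, and do the same with your secondary. None of those solutions should contain detergent, so read the label on the communal wash bottle. Mount with DAPI and go to the confocal. Every coverslip you stain gets the same handling.

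What if the signal is faint? First try nudging the detergents up in small steps. Judge the internal signal against no-detergent and isotype controls, and check retention by counting vesicles on the same cells in transmitted light before and after staining. Stay well short of the stripping mixture, which is only about seven times stronger.

Finally, remember that even this treatment loses numerous vesicles, and we have no established fraction to correct by. If the confocal shows fewer than the electron microscope, you can't conclude that the remainder lack your protein. Use the electron images for surface form, use the fluorescence for the contents of retained vesicles, and label the confocal count as a lower bound.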